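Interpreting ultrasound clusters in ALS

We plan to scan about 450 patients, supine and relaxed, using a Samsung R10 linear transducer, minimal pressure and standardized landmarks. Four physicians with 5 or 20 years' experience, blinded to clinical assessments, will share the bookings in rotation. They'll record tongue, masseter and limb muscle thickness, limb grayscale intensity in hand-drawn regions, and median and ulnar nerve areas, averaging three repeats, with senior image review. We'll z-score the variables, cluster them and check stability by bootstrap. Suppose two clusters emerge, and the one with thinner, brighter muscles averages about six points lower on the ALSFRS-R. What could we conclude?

The probe and gel transmit sound, but the probe can also compress wasted muscle, and slight tilting changes its brightness. Hand-drawn regions can include bright fascia. Operators could therefore influence both defining features. To produce these clusters, however, their differences would have to rival the substantial atrophy and fibrofatty change of ALS across several sites. Standardized landmarks, minimal pressure and senior review make that unlikely. Rotation and blinding also give no reason for one physician's measurements to track a six-point functional deficit. Operator variation should mostly blur the association, as tabulating clusters by physician can check.

The scanner's processing also affects grayscale through gain, depth and focus. Changing presets could shift brightness appreciably, so they should stay fixed, but gain would not make muscles thinner.

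Finally, z-scoring equalizes scales while preserving differences due to age, sex and build. Older patients and women tend to have thinner, brighter muscles, so demographics could influence membership. They are unlikely to explain all six ALSFRS-R points, although the comparison should be adjusted for these factors and disease duration.

The supported conclusion is that ultrasound identifies a group with greater muscle wasting and altered composition, accompanied by meaningfully worse function. This supports its use as a marker of disease severity. Bootstrap stability would show that the division is reproducible in this cohort, but a severity continuum can also divide reproducibly. Claims of distinct biological subtypes or faster progression would require further evidence, including follow-up.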